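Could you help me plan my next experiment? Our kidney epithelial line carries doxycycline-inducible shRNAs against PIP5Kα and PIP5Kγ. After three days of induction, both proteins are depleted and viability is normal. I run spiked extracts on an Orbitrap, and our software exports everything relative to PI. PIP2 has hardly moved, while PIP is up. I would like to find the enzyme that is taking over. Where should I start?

Every value you export is divided by PI, measured after days without both kinases. That depletion can lower PI even in healthy cells. A parallel PIP2 loss would then disappear, and unchanged PIP would seem to rise, whatever your instrument's resolution. The evidence for this effect is narrow, so test your line before hunting for enzymes.

Start by exporting PI divided only by its internal standard. Compare equally seeded induced and uninduced wells within each experiment, checking cell counts. Keep your ratios only if the confidence interval rules out a decline large enough to change your interpretation.

Otherwise, express standard-corrected lipids per cell or per unit protein. These measures may be too noisy. You need roughly 16 × (CV/d)² replicates per group, where CV is the control coefficient of variation and d is the fractional change sought. If you cannot resolve that change, call PIP2 undetermined.

Next, treat uninduced cells with a pan-PIP5K inhibitor dose series for about 30 minutes, recheck PI, and confirm with a second compound.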